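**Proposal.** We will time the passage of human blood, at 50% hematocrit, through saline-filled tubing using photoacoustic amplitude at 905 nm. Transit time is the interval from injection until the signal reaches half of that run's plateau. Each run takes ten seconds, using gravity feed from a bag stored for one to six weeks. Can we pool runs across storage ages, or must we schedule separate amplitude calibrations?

**Review.** Blood of different ages holds its pigment in different states, which can change a turbid sample's signal without changing its content. In concentrated blood, lysis lowers near-infrared amplitude despite conserved hemoglobin, possibly through reduced scattering. That misleads when signal height is read as an amount.

Here, however, the result is a time, defined against each run's own plateau. An older bag may give a lower trace, but its halfway threshold falls with it, and storage lysis will not advance appreciably in ten seconds. Scaling a trace leaves its crossing time unchanged. Separate amplitude calibrations would add nothing, so analyze the runs together as proposed.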